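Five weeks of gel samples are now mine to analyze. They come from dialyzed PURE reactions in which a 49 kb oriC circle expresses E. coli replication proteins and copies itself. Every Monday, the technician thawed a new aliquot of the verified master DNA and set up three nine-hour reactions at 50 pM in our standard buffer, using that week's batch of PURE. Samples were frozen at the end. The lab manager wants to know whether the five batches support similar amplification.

A hasty report would treat these five weeks as five generations and blame any late decline on small circles taking over. That would misread the design and might excuse a poor reagent batch.

Takeover becomes a concern when each reaction seeds the next. A shortened oriC circle, probably created by breakage and religation, then gets repeated opportunities to outgrow its parent using shared proteins. For a short series of that kind, I would try 8% dextran before resorting to droplets.

Here, however, every Monday began with master DNA. Nothing formed in one week could reach the following week, so there is no lineage in which competitors could accumulate. The standard buffer is appropriate, and I can do an ordinary batch comparison.

First, I will treat all samples alike, diluting them fivefold into replication buffer containing supercoiling and repair enzymes and RNase A. Fifteen minutes at 37°C lets unfinished molecules become countable circles.

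Next, I will run them on 0.5% agarose with a dilution series of the master DNA on each gel. I will spread each batch's replicates across gels so that staining differences cannot pass for batch differences. I will quantify the full-length supercoiled band within the range of the standards, accepting some linear DNA and material in the wells as normal.

Then I will correct for the fivefold dilution and divide each output concentration by 50 pM. These are independent amplification values, so I will not add their doublings across weeks.

Finally, I will plot all three values for each batch with their mean, and compare the differences with replicate scatter and our acceptance limit. Because batch and week coincide, any low batch gets repeated beside a good one on the same day. If it is still low, I will report it as a weaker batch.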